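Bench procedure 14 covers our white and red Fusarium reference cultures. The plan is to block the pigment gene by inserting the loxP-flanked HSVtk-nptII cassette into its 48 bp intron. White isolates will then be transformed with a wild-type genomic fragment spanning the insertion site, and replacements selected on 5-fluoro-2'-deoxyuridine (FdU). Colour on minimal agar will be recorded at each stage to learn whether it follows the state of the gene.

A short intron is a risky site when Cre removes the cassette. The remaining loxP scar can substantially impair a Fusarium gene even with its splice signals intact. For that route, insertion just upstream of the start codon is the default, with recovery checked beside the wild type because results differ between labs.

Here, the wild-type fragment replaces the cassette and both loxP sites. The intron regains its original sequence and length, leaving nothing extra to fold or lengthen it.

1. Insert the cassette in the intron as planned, because the full cassette switches the gene off there.
2. Select on 30 mg/L G418, and confirm integration and colour loss, to identify disrupted isolates.
3. Single-spore purify twice, so that untransformed nuclei are not carried forward.
4. Transform with the wild-type fragment and select on FdU, which acts against cells retaining HSVtk.
5. Identify replacements by the usual PCR, since resistance alone does not establish the allele.
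6. Record their colour and store them as the restored red cultures, because they carry the native gene.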